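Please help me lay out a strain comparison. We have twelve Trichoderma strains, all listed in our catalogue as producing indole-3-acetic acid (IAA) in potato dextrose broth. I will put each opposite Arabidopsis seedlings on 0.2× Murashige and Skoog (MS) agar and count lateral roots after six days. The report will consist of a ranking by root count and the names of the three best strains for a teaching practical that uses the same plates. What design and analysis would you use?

A straightforward blocked comparison will do. The catalogue entry would matter if you used it to explain the branching, because some Trichoderma strains yield IAA in rich broth with tryptophan but none detectable in liquid 0.2× MS. Your ranking comes from counting roots under the conditions the class will use, and it asserts no mechanism. No IAA result could change it.

1. Surface-sterilise one seed lot, chill it for two days and germinate it on a single batch of medium.
2. Transfer five seedlings of similar size to each plate, discarding damaged ones before assigning treatments.
3. Prepare fresh spores from cultures of equal age and adjust all strains to the same concentration. Place an equal volume at a fixed distance from the root tips, using sterile water for controls.
4. Start with about four plates per strain, plus controls, in each of three independent runs. Include every strain in every run.
5. Seal the plates alike and stand them vertically in random positions. Keep them spaced apart, since fungal volatiles can affect seedlings.
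6. Scan all plates on day six. Have someone who does not know the strain codes count emerged lateral roots and measure primary root length. Note any overgrowth that would make a plate hard for students to read.
7. Average the counts within each plate, because seedlings sharing a plate are not independent replicates.
8. Fit a model with strain as the treatment and run as a block. Estimate each strain's increase over the control with a confidence interval, adjusting for multiple comparisons if you test differences.
9. Rank strains by that increase. Where the data cannot separate neighbours, prefer the one that performs more consistently between runs.

Take the top three into the practical, with no further chemistry.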